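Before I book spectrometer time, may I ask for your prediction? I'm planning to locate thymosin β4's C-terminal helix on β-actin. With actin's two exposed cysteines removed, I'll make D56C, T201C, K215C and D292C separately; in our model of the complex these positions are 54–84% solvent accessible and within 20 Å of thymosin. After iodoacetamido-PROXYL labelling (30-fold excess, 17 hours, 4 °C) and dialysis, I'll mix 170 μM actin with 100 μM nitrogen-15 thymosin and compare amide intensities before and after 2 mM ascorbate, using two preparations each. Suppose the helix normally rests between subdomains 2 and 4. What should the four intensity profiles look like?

A nitroxide broadens amide signals with an inverse sixth-power distance dependence, and ascorbate switches that off. In a complex this size, peaks should largely vanish within roughly 15 Å, weaken out to about 25 Å and barely change beyond. With micromolar affinity, nearly all your thymosin will be bound.

Could the label displace the helix? It would need to clash with thymosin or remove an important contact. These sites remain well exposed in the modelled complex, giving a small, flexible PROXYL room to point into solvent, so displacement is unlikely.

Plotting intensity before ascorbate over intensity after, I'd expect D56C (subdomain 2) and T201C (subdomain 4) to give deep troughs across the C-terminal helix, roughly residues 30–40, with the N-terminus near 1. K215C, nearer the nucleotide cleft, should give a dip shifted towards the central segment, probably extending into the helix. D292C, at the barbed end in subdomain 3, should weaken N-terminal residues and leave the C-terminal helix near 1. Together, those profiles would place the helix between subdomains 2 and 4.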